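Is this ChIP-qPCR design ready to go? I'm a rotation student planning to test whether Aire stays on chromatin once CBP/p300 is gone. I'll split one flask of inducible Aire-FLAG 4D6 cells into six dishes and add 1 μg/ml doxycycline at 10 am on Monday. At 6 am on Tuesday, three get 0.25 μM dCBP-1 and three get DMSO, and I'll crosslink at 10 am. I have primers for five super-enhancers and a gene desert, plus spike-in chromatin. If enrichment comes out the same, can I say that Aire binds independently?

Not from that design alone, because you won't know whether the two sets of dishes held equal amounts of Aire.

It's tempting to think that a coactivator degrader could only reduce your transgene. But give 4D6 cells dCBP-1 or A-485 for 24 hours and inducible Gal4DBD-CTT (Gal4's DNA-binding domain joined to Aire's CBP/p300-binding tail) goes up a little, even while its reporter activity drops. The evidence is weaker for Aire-FLAG on your timetable, but it may go up too. Whether a surplus really covers up poorer binding is unsettled. Still, a flat result would leave you with two explanations, and your spike-in can't choose between them because it doesn't account for how much Aire was there.

Do a dry run first, with the same six dishes, doses and clock times. At the point where you would crosslink, take part of each dish for a whole-cell SDS lysate and part for a nuclear fraction. Quantify FLAG by immunoblot, using unsaturated bands and a loading correction, and probe those same samples for CBP/p300 to confirm that the degrader worked. The whole-cell lanes tell you whether there is truly more Aire. If only the nuclear lanes shift, suspect extraction or localisation.

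If the arms agree, leave your doxycycline alone. If they really differ, hold the DMSO dishes at 1 μg/ml and titrate the dCBP-1 dishes until the bands agree. For an excess of Aire, 0.55 μg/ml is the dose to try first, added on Monday at the start of induction.

With that pair of doses, expect Aire signal at super-enhancers to decrease. For a second line of evidence, use 3 μM A-485 for 4 hours, which also reduces it, apparently without any cut in doxycycline.

Give this week to the blot, and run the ChIP next week at whichever doses give equal Aire.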